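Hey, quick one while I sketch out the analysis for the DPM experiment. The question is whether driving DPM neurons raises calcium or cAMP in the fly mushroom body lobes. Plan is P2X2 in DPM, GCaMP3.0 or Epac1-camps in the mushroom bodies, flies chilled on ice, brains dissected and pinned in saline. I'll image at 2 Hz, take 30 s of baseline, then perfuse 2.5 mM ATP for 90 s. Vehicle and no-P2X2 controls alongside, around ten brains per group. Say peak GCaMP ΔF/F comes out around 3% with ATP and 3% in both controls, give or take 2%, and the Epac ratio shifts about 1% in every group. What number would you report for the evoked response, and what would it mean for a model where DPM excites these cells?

Let's follow a Kenyon cell through this. It gets chilled, loses its sensory input during dissection, and then warms up in saline. Cold silences it, but that reverses within minutes, and its receptors, calcium channels and cyclase are still there. DPM's branches lie within the lobes, so the connection we care about comes along intact.

Could the cell nevertheless be unable to show us a response? For that to explain the result, the preparation would have to suppress both calcium and cAMP signals almost completely across ten brains. Explanted fly brains ordinarily stay responsive for much longer than this recording, and strong excitation should give GCaMP changes of tens of percent. Ninety seconds of drive sampled at 2 Hz also leaves plenty of time to see them. General unresponsiveness is unlikely, and a closing pulse of carbachol or forskolin would document that.

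Next we ask whether DPM actually fires. Millimolar ATP is an ample dose for P2X2, so with a working driver we expect it to, and imaging DPM itself in a few brains would confirm it. Meanwhile, our quiet Kenyon cell has little calcium signal to lose, so inhibition could look just like no input. That limits what we can say about inhibition, but it wouldn't conceal strong excitation.

So we subtract the controls and report an evoked response of about 0% ΔF/F, and about 0% for Epac. The shared 3% is what we get from picking a peak out of noise, drift and perfusion movement. If your 2% is the standard deviation between brains, the 95% interval on the GCaMP difference is roughly ±2 percentage points. That counts against a model in which DPM substantially raises calcium or cAMP in the lobes under these conditions. It leaves inhibition or modulation of other inputs open, which we could test with a chloride sensor or by driving DPM during an evoked response.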